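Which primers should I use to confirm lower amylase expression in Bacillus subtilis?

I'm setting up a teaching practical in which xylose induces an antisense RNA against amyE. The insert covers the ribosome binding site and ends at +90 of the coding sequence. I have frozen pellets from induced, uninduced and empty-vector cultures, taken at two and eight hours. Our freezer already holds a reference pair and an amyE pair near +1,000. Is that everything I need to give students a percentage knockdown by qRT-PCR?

You need another amyE pair, with one primer on each side of +90. Put the forward primer around +10 to +30 and the reverse around +150 to +190, and treat this as your main readout.

The reason is that a message can be lost at the paired site while its downstream portion lingers. Your freezer pair would count that portion as healthy transcript, and the class could conclude that nothing happened. A pair entirely within the insert is no better, because it picks up antisense and plasmid. A pair crossing +90 needs continuous message, and the construct supplies only one of its priming sites.

This behaviour is not well established, and other labs' experience is mixed, so try the following before term starts.

1. Treat RNA from both harvests with DNase and reverse-transcribe with random primers. The same cDNA serves all assays. Both times matter because silencing may weaken later.
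2. Run the new pair, the reference and a downstream pair, ideally around +250 to +370. Your existing pair adds a more distant position. If you adapt the practical to an operon, include every later gene.
3. Confirm antisense expression using an insert primer and a primer in the transcribed part of the vector.
4. For each amplicon separately, compute ΔΔCt = (target Ct − reference Ct) with xylose minus the same difference without it. Percentage knockdown is 100 × (1 − 2^(−ΔΔCt)).
5. Check that chromosome-free plasmid gives essentially nothing with the new pair, and that xylose does not shift its signal in the empty-vector strain.
6. Reverse-transcribe an equal mixture of induced and uninduced RNA. Its 2^(−Ct) should equal the mean of the separate values. A shortfall suggests that antisense is interfering and inflating the knockdown.

If both positions drop, the loss extends along the message. If only the crossing pair drops, it is local. If neither drops despite good antisense expression, assay starch digestion, because translation may still be inhibited.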